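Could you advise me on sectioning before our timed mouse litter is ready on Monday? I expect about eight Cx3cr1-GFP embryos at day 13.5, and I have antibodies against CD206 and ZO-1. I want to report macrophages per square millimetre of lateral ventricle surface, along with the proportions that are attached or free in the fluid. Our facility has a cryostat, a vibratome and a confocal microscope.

The usual first choice is frozen sections on slides, but surface macrophages come away and accumulate on the glass. You would get too few attached cells and too many apparently free ones.

Use the vibratome to cut agarose-embedded brains, ventricles unopened, at about 500 µm. Above all, promptly embed each slice a second time by dripping agarose over it and letting it set beneath a temporary coverslip. Stain inside that gel and count away from the cut faces. This has had little validation, so compare GFP images before and after staining.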